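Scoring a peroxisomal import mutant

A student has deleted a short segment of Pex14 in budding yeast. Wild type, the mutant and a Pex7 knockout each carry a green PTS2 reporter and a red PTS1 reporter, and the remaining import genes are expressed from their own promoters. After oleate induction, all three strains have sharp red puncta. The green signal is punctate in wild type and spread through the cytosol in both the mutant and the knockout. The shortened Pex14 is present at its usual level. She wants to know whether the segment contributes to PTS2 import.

Images like these arise because a reporter is made in the cytosol and becomes concentrated in peroxisomes only if its import pathway keeps up. Pex7 carries PTS2 cargo and is then reused, while PTS1 cargo travels independently of it. Diffuse green beside punctate red therefore means that working peroxisomes are present but PTS2 delivery has fallen behind.

Such images can mislead when a mutant looks normal, because spare Pex7 may sustain delivery despite a fault. That result calls for retesting with less carrier. Here, however, the green reporter is already cytosolic at native expression. The defect is in plain view, so depletion is unnecessary and the ordinary comparison is the right one.

1. Induce independent cultures of all three strains under the same conditions, and image them with identical settings that avoid saturation.
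2. Outline the peroxisomes in the red channel, so that organelles lacking green signal are still counted.
3. Subtract background, then divide mean peroxisomal intensity by mean cytosolic intensity for each reporter in each cell.
4. Summarize the ratios by culture and compare the mutant with wild type. Use the knockout to show what the green ratio looks like with no Pex7-dependent import.
5. Confirm that the red ratio is similar across strains. A fall in both ratios would suggest a more general fault in the organelle.

If the measurements agree with the images, report that the segment is required for normal PTS2 import at native expression under these growth conditions. The normal abundance of the shortened Pex14 argues against simple loss of that protein. The images do not reveal whether carrier entry or carrier return has failed, so leave the mechanism open. The student asked whether the segment contributes, and the strains she already has can answer that.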